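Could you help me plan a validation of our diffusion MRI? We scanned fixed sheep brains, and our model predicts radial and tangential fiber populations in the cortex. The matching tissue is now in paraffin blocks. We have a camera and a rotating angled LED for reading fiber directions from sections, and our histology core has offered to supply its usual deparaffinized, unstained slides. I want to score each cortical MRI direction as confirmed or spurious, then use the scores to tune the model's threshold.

A quick comparison with those slides could label real MRI directions as spurious and push your threshold too high. After xylene, tissue is almost transparent and cortical orientations are lost in noise. White matter still maps well, so the reference would look trustworthy. Ordering stained slides would only partly repair it.

Ask the core to leave the wax in, and run your scattered light imaging (ComSLI) at that stage.

1. Request adjacent sections of about 5 µm, floated onto glass and dried below the wax's melting point. Specify no xylene, alcohols, stain or solvent-based mountant.
2. Clean the exposed glass, because dust and scratches produce artifacts.
3. Set the LED at about 45° and choose the exposure on a waxed section. It may need a tenth or less of your usual time. Hold it fixed through a full circle in 10–15° steps.
4. Photograph a diffuser at each position. Blur and normalize those images, then divide each tissue frame by its match.
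5. Find peaks about 180° apart in each pixel's brightness profile. Each pair gives an orientation of (φ₁ + φ₂)/2, modulo 180°, and several pairs indicate a crossing.
6. Verify that the cortex itself has distinct pairs and coherent directions that repeat between sections. The benefit of wax has only slender, mostly qualitative support, so dewax and rescan a spare section to judge it in your tissue.
7. Only then stain and rescan for landmarks, checking that white matter directions are unchanged.
8. Register the paraffin maps to the MRI, project the MRI directions into the section plane, and calculate the angular differences.

Tune the threshold using paraffin scans alone. Leave a direction unscored if the optical signal is poor or the MRI direction points steeply out of the plane. Agreement supports the presence of oriented structure, but ComSLI cannot tell you that the structure is axonal.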